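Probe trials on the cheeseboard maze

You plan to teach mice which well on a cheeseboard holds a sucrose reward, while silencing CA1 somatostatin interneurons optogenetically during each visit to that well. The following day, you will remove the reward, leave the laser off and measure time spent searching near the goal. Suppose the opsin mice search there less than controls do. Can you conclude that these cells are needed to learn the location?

Poor probe scores can arise because little was stored, or because what was stored needs something that was present in training and is now missing. Here, the silencing is missing. In mouse fear conditioning, silencing hippocampal somatostatin cells during shocks leaves an association that appears when they are silenced again. Labs' results vary, and reward learning may behave differently, so check on your own maze.

Run unrewarded probes with the laser off, on and off again, keeping the training fibers, wavelength and power. Probe both the familiar board and a board in a new room, counterbalancing the order. Score goal searching on the first and well checking on the second. Include fluorophore-only mice and opsin mice trained without light, and measure responses to light before training, since silencing might alter exploration.

A reversible rise confined to opsin mice trained with light points to a learned association, although the silencing might merely signal reward. If neither board shows a rise, confirm that the opsin worked and controls learned, then report the deficit as consistent with impaired formation or consolidation.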